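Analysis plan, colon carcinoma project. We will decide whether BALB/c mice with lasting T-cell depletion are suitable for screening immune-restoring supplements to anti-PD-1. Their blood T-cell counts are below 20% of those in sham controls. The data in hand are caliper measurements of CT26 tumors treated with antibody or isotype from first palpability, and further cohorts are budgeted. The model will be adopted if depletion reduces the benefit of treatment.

Rejecting the model because both hosts respond early could discard a useful system. Small immunogenic tumors may need so few T cells that a serious shortage goes unseen.

We will therefore pilot antibody against isotype in each host across starting volumes, including 100–200 mm³. Any size that separates the hosts will go forward for confirmation. If advanced tumors fail to respond even in shams, all four arms will receive local irradiation and cisplatin two days before antibody. This probably releases antigen and makes T-cell expansion limiting, so that only shams benefit.

Volume will be calculated as length × width²/2. We will fit log volume with host, treatment, time and all their interactions, plus random effects for mouse. The primary test is host × treatment × time. A setting without benefit in shams will be classed as uninformative, and every setting will be reported.

The rationale rests on limited MC38 evidence, and laboratories differ on how larger tumors respond. Our pilots must establish whether it transfers to CT26 and which doses BALB/c mice tolerate.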